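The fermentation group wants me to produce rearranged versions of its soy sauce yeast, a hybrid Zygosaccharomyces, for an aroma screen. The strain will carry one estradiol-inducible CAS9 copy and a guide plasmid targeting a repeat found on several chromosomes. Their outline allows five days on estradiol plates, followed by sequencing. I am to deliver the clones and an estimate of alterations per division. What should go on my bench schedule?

Ordinarily I would leave the inducer on and expect changes to pile up, but that assumes the cells I recover were being cut the whole time. In hybrid diploid Saccharomyces with a single galactose-inducible CAS9 and a Ty1 guide, days of induction wipe out nearly the whole population, and most remaining clones no longer have CAS9. They carry about three alterations apiece. A pulse of 2 or 4 hours gives a similar number and spares most cells.

I have a different organism, guide and inducer, so I can't borrow those numbers. If the pattern carries over, though, five days would leave me with few clones and no extra diversity. I need a pilot first.

I'll split one culture into three. One portion gets no estradiol, one gets a few hours before washing and plating without it, and one stays on estradiol plates. I'll compare colonies per cell plated and check about 20 continuous survivors for CAS9 by PCR.

Should those survivors be rare and mostly missing the gene, I'll try pulses for production. I won't throw them out, because lacking CAS9 doesn't make a genome undamaged. They can be sequenced, with the event that removed the gene in its own column.

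Should they be rare but still have CAS9, I'll test whether they can cut and see whether pulses improve recovery.

Should survival be high, I'll confirm that cutting occurs and sequence a few clones from each portion. Longer induction earns its place only by adding alterations.

Before sequencing, I'll isolate derivatives that have lost the guide plasmid. For the rate, I can't use five days as the exposure, since I won't know when cutting stopped. I'll take events per pulsed clone and subtract events per uninduced clone grown with the guide. That approximates a rate per division if everything arose in one division, and leftover Cas9 could push it upward.

The three-way pilot goes on the schedule for week one.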